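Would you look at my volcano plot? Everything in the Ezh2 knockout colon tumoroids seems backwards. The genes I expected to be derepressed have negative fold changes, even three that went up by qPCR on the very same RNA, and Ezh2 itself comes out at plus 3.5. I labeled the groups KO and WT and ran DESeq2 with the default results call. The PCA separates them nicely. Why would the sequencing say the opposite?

Your comparison is almost certainly reversed. DESeq2 orders factor levels alphabetically and uses the first as the reference, so KO became the baseline and the default call reported WT over KO. Ezh2 at plus 3.5 therefore means about elevenfold lower expression in the knockout, and your negative genes are derepressed, just as the qPCR showed.

To confirm, run resultsNames(dds), which should show something like condition_WT_vs_KO. Then use res <- results(dds, contrast = c("condition", "KO", "WT")), substituting your own column name for condition. The volcano will be mirrored, with the same p values and Ezh2 at minus 3.5.

If you shrink fold changes with apeglm, you need to change the reference itself. Run dds$condition <- relevel(dds$condition, ref = "WT"), then dds <- DESeq(dds), and pass coef = "condition_KO_vs_WT" to lfcShrink.

If the original output already says KO versus WT, suspect swapped labels instead. The PCA would separate equally well either way. Run plotCounts for Ezh2, and if the samples labeled KO have the higher counts, check that the sample sheet rows match the count matrix columns in order. Should that leave any doubt, inspect the deleted exons or guide site in IGV, which gives you each sample's genotype directly, and correct the labels on that evidence.

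Remember to regenerate any up and down gene lists and ranked GSEA results, since their directions were reversed too.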